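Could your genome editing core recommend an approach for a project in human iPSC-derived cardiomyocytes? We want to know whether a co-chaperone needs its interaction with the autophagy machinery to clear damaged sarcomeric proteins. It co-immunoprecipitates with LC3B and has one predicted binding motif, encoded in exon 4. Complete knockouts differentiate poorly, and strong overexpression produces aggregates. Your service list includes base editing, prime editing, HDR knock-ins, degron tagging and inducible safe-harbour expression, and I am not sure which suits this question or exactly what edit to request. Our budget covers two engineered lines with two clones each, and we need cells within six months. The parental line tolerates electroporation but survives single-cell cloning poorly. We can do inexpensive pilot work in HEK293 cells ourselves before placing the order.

We'd recommend a homozygous edit of the motif at the endogenous locus, chosen by testing binding to all six ATG8 proteins (three LC3s and three GABARAPs). Editing in place should preserve normal expression. Assuming it is a canonical LC3-interacting region, alanines at the aromatic first and hydrophobic fourth core positions often suffice. However, that mutant can lose LC3B yet bind the others, which would make normal clearance in your cardiomyocytes uninterpretable.

Spend the first month in HEK293 cells comparing wild type, the double substitution and each single substitution at low expression. Flanking residues may sustain binding, so unless the motif lies in a folded domain, also try deleting about ten residues, starting one before the aromatic. Test FLAG-tagged versions against each GFP-tagged ATG8 and GFP alone, and check protein stability, localization and binding to the partner chaperone, which a deletion could damage. Co-immunoprecipitation can be indirect, so add a pull-down with purified proteins if possible. Request the smallest change that strongly reduces every ATG8 interaction and passes those checks. If all mutants still bind, map the interaction before ordering.

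Prime editing is our first choice, because one edit can install both changes or the in-frame deletion without a double-strand break, limiting unwanted knockout alleles. Base editing is often more efficient and would be better if a suitably placed guide makes a substitution that passes your pilot, without bystander changes. HDR with Cas9 protein and a single-stranded donor is the fallback, though unintended deletions can masquerade as homozygous edits. Given your cloning losses, measure editing in bulk iPSCs first, then plate the best pool at low density with CloneR2 or CEPT and check picked colonies for mosaicism.

For the second line, we'd choose a homozygous endogenous degron, such as dTAG, made in parallel after you test tag tolerance in HEK293. Depleting the protein after differentiation shows what complete loss does, giving you a benchmark for the mutant. If the pilot suggests tagging is harmful, use that slot for an independently made motif mutant. A revertant is a stronger control, but sequential editing is unlikely to fit your deadline.

Allow roughly three to four months for editing and checks of karyotype, pluripotency and allele copy number, leaving about one for differentiation. Request two clones per line, and ask to retain unedited clones from the same run as controls. Meanwhile, establish your clearance assay in parental cardiomyocytes.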